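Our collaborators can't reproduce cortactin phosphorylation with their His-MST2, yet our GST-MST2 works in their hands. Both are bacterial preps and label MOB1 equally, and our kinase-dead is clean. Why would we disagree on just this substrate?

My best bet is the tag. GST dimerises and could help MST2 engage a weak substrate, whereas MOB1 docks efficiently anyway. Cleave half a prep, remove the free GST and protease, and compare it with the mock-treated half on both substrates at equal molar amounts. If only cortactin labelling disappears, it depends on the tag or something that copurifies with it.

Alternatively, MOB1 labelling may have plateaued, hiding a weaker His prep. Titrate both enzymes in five to ten minute reactions. If theirs is weaker, preincubate it with MgATP for 30 minutes and retest at matched activity. Compare construct boundaries too, since regions outside the kinase domain can affect substrate choice.

Your clean kinase-dead argues against a contaminating kinase, but cannot exclude a tag artefact, since it loses both genuine and tag-enabled activity. If untagged, full-length MST2 fails, look for MST2-dependent phosphorylation in cells before calling cortactin a substrate.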